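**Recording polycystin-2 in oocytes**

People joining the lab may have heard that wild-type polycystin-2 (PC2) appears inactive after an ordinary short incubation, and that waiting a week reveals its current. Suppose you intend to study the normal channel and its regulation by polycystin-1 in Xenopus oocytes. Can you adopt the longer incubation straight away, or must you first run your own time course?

You can adopt it straight away. In shaken Xenopus oocytes, a dose that gives no detectable current at days 3–5 works at day 7, even though the cause of the delay is unknown.

1. **Choose wild-type PC2.** Polycystin-1 roughly doubles its current but reduces inward current through the gain-of-function mutant F604P. The mutation is the probable cause, although the mutant's threefold lower dose could contribute through expression load or subunit ratio.

2. **Note which polycystin-1 you have.** These effects apply to the version with an engineered immunoglobulin kappa signal peptide. Check them before relying on them with unmodified protein or in native membranes.

3. **Inject 90 ng of PC2 mRNA per oocyte.** Use, for example, 50 nL at 1.8 µg/µL. Keep the amount consistent, because day-7 current rises with dose from 30 to 120 ng. Inject spares to cover losses.

4. **Prepare both controls.** Water-injected oocytes show the background. Co-injecting the dominant-negative pore mutant D643K at a 1:1 mRNA ratio identifies PC2, because it suppresses that current and spares the rest.

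5. **Shake continuously for seven days.** This step matters most, since stopping early makes a functional channel look silent. ND96 with antibiotic at 16–18 °C is a customary starting condition.

6. **Record by two-electrode voltage clamp.** Use buffered 100 mM NaCl without added calcium, a −50 mV holding potential, and 400 ms steps from −100 to +100 mV, spaced by 20 mV. Measure at the end of each step, since PC2 persists during depolarization while background decays.

7. **Inspect the curve.** PC2 rectifies slightly outward. Changing to 100 mM KCl increases its inward current and makes the curve straighter, which supports the identification.

8. **Compare with the controls.** Current that survives D643K suggests leak or endogenous channels. Accept current that exceeds same-age water controls and is suppressed by D643K as PC2, and go ahead with your polycystin-1 comparison.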